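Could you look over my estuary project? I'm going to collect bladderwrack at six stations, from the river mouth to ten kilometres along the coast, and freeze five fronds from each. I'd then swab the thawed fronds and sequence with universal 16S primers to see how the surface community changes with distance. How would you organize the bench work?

Pilot a wash first. Swabs lose more reads to chloroplasts in frozen Saccharina japonica, where washing seems to spare host cells, but bladderwrack may differ.

Swab three pieces. Shake three others, 1.5–5 g each, in phosphate-buffered saline with 1% BFR Peroxyvir (25 °C, 180 rpm, two hours). Remove debris (15 minutes, 300 × g), then pellet the supernatant (10 minutes, 10,000 × g, 4 °C). Extract all six and a blank with GeneJET Genomic, check PCR across dilutions and sequence. Provided the washes deliver a lower chloroplast percentage and sufficient bacterial reads, wash at every station.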